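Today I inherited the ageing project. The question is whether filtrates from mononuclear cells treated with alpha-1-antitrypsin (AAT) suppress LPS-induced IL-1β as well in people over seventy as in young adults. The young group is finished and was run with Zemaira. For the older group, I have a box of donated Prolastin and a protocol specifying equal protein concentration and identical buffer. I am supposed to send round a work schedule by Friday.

As things stand, age and product would change together, and the product alone could erase the response. Filtrate activity goes with AAT's free Cys232 thiol. The reducing step in Zemaira's purification should uncap that residue, while Prolastin has little free thiol. With thiol-rich protein I might hope to lower IL-1β by a quarter to a half. With Prolastin I should predict about nothing at any age, and I could easily blame that on ageing.

Could its performance against ATP-triggered release justify using it? No, because oxidized AAT is the active form there, which turns the ranking around. Nor will buffer exchange help, since it leaves disulfides intact.

My schedule therefore runs as follows.

1. I will locate the young group's lot and measure both products with a fluorimetric thiol assay after buffer exchange. Thiols per molecule equal (sample thiol − blank) divided by AAT molarity, which is about 77 µM at 4 mg/ml. The old lot serves as my benchmark because no threshold is established.
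2. I will split cells from a few young volunteers between the products, at 4 mg/ml for 30 minutes. Serum stays out because it contains AAT and antioxidants.
3. I will filter at 3 kDa and assay filtrate thiols straight away.
4. Fresh cells will receive each filtrate with 1 µg/ml LPS, and I will read secreted IL-1β at six hours.
5. I will include untreated-cell, oxidized-AAT and cell-free AAT filtrates, expecting no activity. Suppression by the cell-free one would point to carryover.
6. If the donated lot is inactive, it becomes a comparator. I will pilot and size the age comparison with one thiol-rich lot, repeating the young group if necessary.

The thiol link rests on few donors and does not prove cause, which is why I want my own pilot. It also says nothing about which product serves patients better.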